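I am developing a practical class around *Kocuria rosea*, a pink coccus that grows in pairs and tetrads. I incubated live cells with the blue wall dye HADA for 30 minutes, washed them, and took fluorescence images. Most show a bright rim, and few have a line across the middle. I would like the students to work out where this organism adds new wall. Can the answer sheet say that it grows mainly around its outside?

Those images cannot support that answer yet. A missing line could mean either no septum or an unlabeled one. In live *Deinococcus radiodurans*, the related dye BADA leaves septa essentially dark although they grow. That pattern rests on little evidence and may not apply to your species or to the smaller HADA, so test it.

Add Nile Red for the final 15 minutes of labeling, trying 15 µM first. Wash, locate septa in red, and then look for blue at those positions. If they are blue, the probe reaches them and you can score them directly.

If they are dark, use that contrast to locate growth. Image newly separated pairs immediately and after one measured doubling without dye. First measure one cell's blue wall and red-only septum. Afterwards, measure the blue and red-only stretches around a daughter pair, omitting its new septum. Longer blue stretches indicate peripheral growth, while longer red-only stretches indicate expansion of septum-derived wall.

Before writing the answer sheet, confirm that stained cells double normally and that the label stays in place.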